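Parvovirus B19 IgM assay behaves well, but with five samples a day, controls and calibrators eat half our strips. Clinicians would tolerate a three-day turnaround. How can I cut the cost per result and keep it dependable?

Batch the samples and run twice a week, keeping the assay and its full set of controls. Assuming 25 samples a week and five control and calibrator wells per run, you would drop from 50 wells to 35, saving 30% on strips and three runs' worth of labour.

Tuesday and Friday afternoons work well, with a midday cutoff and reporting that day. A sample that just misses Friday's run waits four calendar days, so if three is a strict limit, use Monday, Wednesday and Friday, which still saves 20%. Keep separated sera at 2 to 8°C within the insert's limit, and allow urgent runs by agreement. Suspected aplastic crisis, fetal hydrops and immunocompromised patients call for PCR, since IgM can be negative.

Use breakaway wells if available, and test patients singly if the insert permits. Keep the required calibrator replicates and never reuse an earlier cutoff, because it corrects for variation between runs. I would also spend one well per run on an independent weak positive, frozen in single-use aliquots and plotted on a Levey-Jennings chart, to catch drift early.

Kits will now last longer, so check their stability after opening. Let the pouch reach room temperature before unsealing it, and reseal it promptly with desiccant.

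If the cost is still too high, get quotes for a referral laboratory or a random-access assay with stored calibration, which makes most sense if you already own the analyser. Compare cost per reported result, including controls, repeats, transport and expired reagent.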